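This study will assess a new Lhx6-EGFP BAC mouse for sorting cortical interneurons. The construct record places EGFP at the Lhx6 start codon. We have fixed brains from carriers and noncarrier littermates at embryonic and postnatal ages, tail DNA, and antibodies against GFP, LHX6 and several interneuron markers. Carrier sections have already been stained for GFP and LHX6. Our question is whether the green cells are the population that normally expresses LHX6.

We will establish whether the LHX6 antibody detects the reporter before interpreting any double labeling. An undocumented LHX6 fragment joined to EGFP could make even ectopic cells score as correct.

First, we will compare genotypes in single confocal planes at standard and raised gain. Cytoplasmic LHX6 signal that follows GFP in carriers will be treated as suspect. Second, we will amplify tail DNA between the 5′ untranslated region and EGFP, sequence the product, and align any encoded LHX6 residues with the immunogen. Third, any fusion will be expressed in cultured cells and stained, with controls using plain EGFP and omitting anti-GFP.

If the reporter lacks the epitopes and staining matches that of noncarriers, we will report ordinary overlap. If the fusion is recognized, we will exclude overlap and use somatostatin as the reference. With X denoting LHX6 in noncarriers or GFP in carriers, composition is the number of cells positive for both X and somatostatin divided by all X cells. Coverage is that number divided by all somatostatin cells. We will compare both at matched ages spanning a change in the native pattern, and interpret agreement at the population level.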